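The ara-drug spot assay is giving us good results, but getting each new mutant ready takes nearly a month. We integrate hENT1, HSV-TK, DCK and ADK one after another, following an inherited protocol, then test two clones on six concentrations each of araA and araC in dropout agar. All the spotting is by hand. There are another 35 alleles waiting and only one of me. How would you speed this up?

Build the transgenes into one validated parent, then introduce each allele last. That replaces four rounds of integration with one edit, and your existing wild-type assay strain may already be the parent you need.

1. Introduce alleles by Cas9 editing in batches of about twelve, allowing roughly two weeks per batch including sequencing. Keep two independent clones, since they're your check on secondary mutations.
2. If the alleles already exist in compatible strains, crossing is an alternative, but only one spore in 32 inherits five unlinked loci. In that case, I'd combine just ADK and DCK into one integrating cassette, with different promoters and terminators to limit recombination, and transform each mutant once. Phosphorylation is the main bottleneck, so hENT1 and HSV-TK are dispensable, at least in W303 on medium lacking thiamine, adenine, uracil and leucine. Check that your strains grow on that medium, and retitrate with kinase-only controls. Keep hENT1 if sensitivity is weak despite kinase expression, and both for BrdU or EdU labelling.
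3. Use your existing results to choose two informative doses per drug, plus a drug-free plate. Save the full series for interesting or borderline alleles.
4. Make dilutions in 96-well plates and spot with a multichannel or pin replicator onto rectangular plates, including the parent and a known sensitive mutant on each. If you have a shaking plate reader, liquid growth curves also save pouring and drug.

Include two previously tested alleles in the first batch to confirm that the new route reproduces your results. Freeze plenty of the parent and start each batch from that stock, because losing transgene function will look like drug resistance.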